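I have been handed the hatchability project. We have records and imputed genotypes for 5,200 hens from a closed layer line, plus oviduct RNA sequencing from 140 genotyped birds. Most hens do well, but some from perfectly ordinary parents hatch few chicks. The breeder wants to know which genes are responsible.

Poor daughters of normal parents in a closed line make me suspect recessive alleles. My habit would be to give S-PrediXcan additive statistics to match its dosage weights, but that retains only about 2q/(1+q) of a recessive chi-square signal, or 40% at allele frequency q = 0.25. The codings need not match, because both can track one haplotype.

I will fit the mixed model with a genomic relationship matrix under 0/1/2, 1/0/0 and 0/0/1, requiring minor allele and tested homozygote frequencies above 0.5%. Each variant keeps its smaller recessive P value, with the effect's sign reversed for 1/0/0.

Here is the decision that matters. Wherever recessive peaks beat additive ones, the unthresholded recessive statistics go into both S-PrediXcan and coloc.abf, for splicing and expression. Other loci keep additive statistics.

Candidates need Bonferroni significance and PP.H4 above 0.8, and conditioning on the best colocalized variant should erase the peak. Picking between codings inflates significance, and this approximation has had little testing, so I will look for inflation away from the peaks.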